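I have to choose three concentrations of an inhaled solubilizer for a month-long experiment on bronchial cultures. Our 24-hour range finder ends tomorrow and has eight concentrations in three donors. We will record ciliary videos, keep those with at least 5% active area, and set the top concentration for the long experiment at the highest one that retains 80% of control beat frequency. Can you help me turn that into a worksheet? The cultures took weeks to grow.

Put tissue survival in the first column. As written, your rule could select a lethal concentration. Largely dead cultures can show well over 5% active area and a normal or even raised frequency. Both values come from the same changes in pixel brightness, so one cannot vouch for the other.

1. Tomorrow, sample the basolateral medium for lactate dehydrogenase (LDH) before filming. Afterwards, wash those inserts, measure transepithelial resistance and perform a resazurin assay. Fix examples from across the range.

2. Enter viability as 100 × (sample − blank)/(vehicle − blank). Use each donor's own vehicle inserts from this run.

3. Mark an insert as destroyed when low viability is backed by high LDH, barrier failure or cell loss in sections. Use 50% provisionally. It is only a proposed threshold, so compare it with your histology and freeze it before examining the curves.

4. Judge the assays jointly. Resistance can drop below 200 Ω·cm² in cultures that later recover, and mild stress can boost resazurin. Do not discard anything solely for its resistance or LDH.

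5. Exclude destroyed inserts from the frequency and area fits. List them by concentration as cytotoxic and plot them with a different marker. Those concentrations are ineligible for the long experiment, whatever the videos show.

6. Retain all area values from living inserts, even very small ones. Enter frequency only when area is above noise and beating is visible, and otherwise mark it not quantifiable.

7. Find your 80% point from the remaining data. If they cannot support a curve, bracket the response with the highest no-effect and lowest effect concentrations.

8. Graph area and frequency against viability, and review the footage wherever either rises again at high doses. See whether your choice moves with thresholds of 30% and 70%, or with all inserts restored.

Before committing cultures, compare your chosen top concentration with those at which LDH and resistance change, since injured tissue can beat at a normal rate. Space the other two below it, because surviving one day does not guarantee surviving a month.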